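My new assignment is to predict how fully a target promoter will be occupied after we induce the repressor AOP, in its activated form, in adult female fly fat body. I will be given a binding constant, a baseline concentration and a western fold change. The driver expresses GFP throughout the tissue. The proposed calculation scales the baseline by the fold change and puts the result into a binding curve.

Each promoter sees only its own nucleus. Even with uniform GFP, activated AOP accumulates strongly in roughly a quarter of these nuclei, so the blot average could predict widespread occupancy when most promoters barely notice induction.

I'll first stain AOP in several induced and uninduced flies matched to the blot, measure every DAPI-marked nucleus, and count the responders. Seeing all the cells shift together at our dose would persuade me to use a single concentration. If staining confirms the split, I'll calculate occupancy separately for each group and weight by its frequency.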